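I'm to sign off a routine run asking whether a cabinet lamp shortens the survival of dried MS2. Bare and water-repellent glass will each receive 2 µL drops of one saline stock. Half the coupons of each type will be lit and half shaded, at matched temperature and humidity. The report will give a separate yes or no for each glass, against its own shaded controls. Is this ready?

Equal drops on surfaces that wet differently make me pause, since one amount spread over two areas gives two local doses. For dried virus, the tighter deposit stays infectious longer, which can make a repellent material seem protective through geometry alone.

That may well happen here. To mislead me, though, it has to differ between the groups being compared. Lit bare glass is judged against shaded bare glass, and lit repellent glass against shaded repellent glass. Each pair starts with the same footprint and density. I'm neither ranking the materials nor comparing the size of the lamp's effect between them.

The plan can run as written. Infectious units per wetted area already match within each comparison, so I'll use the one stock and the same 2 µL drop throughout.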